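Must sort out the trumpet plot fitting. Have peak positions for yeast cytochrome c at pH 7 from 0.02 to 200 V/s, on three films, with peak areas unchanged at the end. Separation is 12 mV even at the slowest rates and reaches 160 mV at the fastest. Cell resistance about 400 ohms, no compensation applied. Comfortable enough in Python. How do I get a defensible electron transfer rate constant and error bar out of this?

I should correct for ohmic drop, then fit both branches numerically, since Laviron's linear analysis needs separations above about 200 mV. At 400 ohms, 50 µA shifts each peak by 20 mV, so resistance could explain much of my 160 mV.

First I'll correct each peak using E(true) = E(applied) − iR, with the signed total current, including charging. The 12 mV residual is common for protein films and is not kinetic, so I'll treat it as a constant offset.

In Python, I'll integrate the one-electron surface Butler-Volmer equation with solve_ivp, extract peak positions and fit with least_squares. Each film gets its own log k0, midpoint and offset, with alpha fixed at 0.5. Unchanged areas mean I need no film loss term.

I'll report the mean and standard deviation of the three k0 values, plus a separate systematic range from refitting with R at its plausible limits (say ±20% until measured by impedance) and alpha at 0.4 and 0.6.

The key check is whether k0 holds steady when I drop the fastest scans. If it drifts, I'll include resistance and capacitance in the simulation, since ohmic drop also distorts the sweep. If iR dominates the separation, I'll quote a lower limit and repeat with a smaller electrode and about 85% compensation.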